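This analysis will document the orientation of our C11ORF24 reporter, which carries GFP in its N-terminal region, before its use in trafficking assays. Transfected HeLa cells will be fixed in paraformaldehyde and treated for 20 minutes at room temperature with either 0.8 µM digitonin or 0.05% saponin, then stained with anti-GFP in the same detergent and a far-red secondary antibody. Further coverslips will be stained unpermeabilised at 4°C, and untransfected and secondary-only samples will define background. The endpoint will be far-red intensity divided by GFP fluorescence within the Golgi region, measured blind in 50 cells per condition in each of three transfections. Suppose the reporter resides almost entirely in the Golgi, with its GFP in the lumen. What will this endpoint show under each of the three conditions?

I picture myself as the GFP inside a Golgi cisterna, with two membranes between me and the antibody. Paraformaldehyde arrives and crosslinks my surroundings, stopping traffic while leaving me fluorescent. It may nick some membranes, but ordinary fixation seldom lets antibodies freely into the Golgi lumen.

Then digitonin arrives, seeking cholesterol, and meets the cholesterol-rich plasma membrane first. Could it reach me during the 20 minutes and the antibody incubation that follows? My membrane contains some cholesterol, but 0.8 µM is only about 1 µg/mL, a very low dose. To rival saponin, it would need to open most cisternae, which seems unlikely. Incomplete opening of the plasma membrane is more plausible, but I would remain unstained either way. That affects the proof of orientation without changing the predicted value, so I would confirm access with cytosol-facing GFP-RAB6 or a GM130 stain.

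With 0.05% saponin, both membranes open and the antibody finds me. This permeabilisation is partly reversible, so I would keep saponin present for the secondary too.

On the unpermeabilised coverslip at 4°C, the antibody stays outside. Even if the cell is alive, endocytosis is essentially stopped, so nothing carries antibody to me. A few reporter molecules on the surface above the Golgi could be labelled, but they contribute little when almost all of us are inside.

I expect a high far-red to GFP ratio with saponin, and ratios at or near background with both digitonin and no permeabilisation, perhaps with an occasional damaged cell staining. GFP fluorescence itself should persist in all three. With cytosolic access confirmed under digitonin, that pattern documents a luminal GFP.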